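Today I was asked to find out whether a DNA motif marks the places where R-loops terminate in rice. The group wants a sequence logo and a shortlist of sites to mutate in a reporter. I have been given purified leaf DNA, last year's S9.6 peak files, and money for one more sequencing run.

These peaks arise when an antibody captures fragmented DNA, so their edges reflect whatever did the cutting. With restriction fragments, my logo could simply show recognition sites. I need mung bean nuclease, which removes the displaced strand and cleaves junctions while mostly preserving hybrids. S1 could shift the edges and distort the strand-specific map, so I won't substitute it. I'll digest with 5 U in 100 µl overnight at 37 °C, purify, sonicate, capture with S9.6 and sequence strand-specifically. Only then will I search for motifs, centering my windows on read-start pileups.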